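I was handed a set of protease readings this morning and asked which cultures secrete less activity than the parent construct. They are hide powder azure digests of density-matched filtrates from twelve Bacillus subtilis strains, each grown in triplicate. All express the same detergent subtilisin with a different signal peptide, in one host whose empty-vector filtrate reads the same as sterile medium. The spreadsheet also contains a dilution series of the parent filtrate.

My first question is whether a normal reading could conceal a loss. That can happen with Pseudomonas aeruginosa lasR mutants, whose filtrates contain a mixture of proteases that varies by strain. Some still digest hide well despite losing most of their casein and elastin activity. For those I would base the call on casein and elastin, however good the reference pair looked on hide.

But this host contributes no detectable signal, and every construct makes the same enzyme. Nothing else is available to hold the reading up when subtilisin falls. I can use the hide data as they are.

I will subtract the medium blank, plot the parent dilution series, and check that each sample lies in the responsive range. Anything on the plateau needs diluting and repeating. Then I will read relative activity from the curve, correct for dilution, and compare each construct with the parent using the independent cultures as replicates. I will report those that fall below the parent by more than replicate scatter explains as secreting less active enzyme.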